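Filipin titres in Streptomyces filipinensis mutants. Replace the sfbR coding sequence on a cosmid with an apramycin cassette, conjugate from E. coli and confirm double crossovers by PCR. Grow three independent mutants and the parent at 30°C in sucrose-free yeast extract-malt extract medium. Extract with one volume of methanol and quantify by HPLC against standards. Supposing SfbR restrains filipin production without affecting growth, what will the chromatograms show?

The cassette stays in the chromosome, so it could alter transcription of neighbouring genes in all three mutants. To overturn the prediction, however, that effect would have to reduce filipin enough to cancel the loss of SfbR, and nothing here suggests it does. A stray mutation is unlikely to recur in three independent isolates.

All three mutants should therefore give larger filipin peaks than the parent, at the same retention times. Filipin III should dominate, with pentaene absorbance maxima near 320, 338 and 355 nm. Since growth is unchanged, titres will be higher both per litre and per gram of biomass, although the size of the increase cannot be predicted.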